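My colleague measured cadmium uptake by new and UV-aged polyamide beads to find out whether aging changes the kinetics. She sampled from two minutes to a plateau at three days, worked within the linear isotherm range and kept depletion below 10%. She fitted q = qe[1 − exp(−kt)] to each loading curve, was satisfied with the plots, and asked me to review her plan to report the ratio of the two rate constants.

Refit both curves with the origin removed and the intercept free, using q = qe − (qe − q0)exp(−kt). Here q0 accounts for cadmium taken up quickly while diffusion layers develop within the beads. The original equation can accommodate that uptake only by raising k, sometimes by an order of magnitude, with little visible misfit. Aging can change this bias, so the ratio may even point the wrong way.

Since sampling began early, next fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by numerical integration from q(0) = 0. Constrain the parameters to be positive and start from the refitted values, with several relaxation times τ and an initial rate r0 near q0/τ. Adopt this fit if it reproducibly clears the early residual trend. The model has had little independent validation, so check whether both refits support the same conclusion.

Finally, report k separately from the uptake constant ku = k·qe/Cw, with loading and water concentration Cw both per unit mass. Stronger partitioning after aging can raise ku even when k falls.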